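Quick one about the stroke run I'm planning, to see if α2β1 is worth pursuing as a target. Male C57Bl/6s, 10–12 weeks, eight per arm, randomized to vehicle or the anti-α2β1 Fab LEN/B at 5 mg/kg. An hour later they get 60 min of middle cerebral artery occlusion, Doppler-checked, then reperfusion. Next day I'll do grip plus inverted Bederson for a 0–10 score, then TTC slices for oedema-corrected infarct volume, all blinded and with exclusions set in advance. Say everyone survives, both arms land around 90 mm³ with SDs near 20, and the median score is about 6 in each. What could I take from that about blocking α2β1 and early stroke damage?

Let's start with what the numbers can resolve. With eight mice per arm and SDs near 20 mm³, the standard error of the difference is 10 mm³. Our 95% interval is therefore roughly ±21 mm³, about a quarter of the infarct. Volumes of 90 mm³ and scores of 6 leave room for improvement or worsening.

Now we ask whether the Fab could do something else that hides a benefit. Antibody blockade assumes that the reagent occupies its target and otherwise leaves the cell alone. Platelets can violate that assumption with whole IgG, which can cluster receptors and trigger Fc-dependent clearance. A Fab is monovalent and lacks Fc, so those routes are largely removed. Vehicle doesn't control for every protein effect, but we would need unrelated harm that almost exactly cancelled protection in both volume and function. That is much less likely than blockade having little effect.

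We also rely on the target staying occupied, and free Fab clears much faster than IgG. However, 5 mg/kg is roughly 2.5 nmol per mouse, a large excess over platelet α2β1, and bound Fab can outlast the free pool. Occlusion and reperfusion begin one and two hours after dosing, so coverage of the early thrombotic period is likely. Flow cytometry for occupancy at reperfusion and 24 hours, with platelet counts, would document it. A null also makes biological sense, because GPVI and GPIb can support platelet recruitment and activation without α2β1.

We would conclude that pretreatment with this blocking Fab produces no large change in day-one infarct size, and no evident functional benefit, in young male mice after transient occlusion. The likeliest reading is that α2β1 is not a major driver of early damage in this model, which lowers its priority as an acute target. A 10–20% benefit, or an effect on later recovery, remains possible.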